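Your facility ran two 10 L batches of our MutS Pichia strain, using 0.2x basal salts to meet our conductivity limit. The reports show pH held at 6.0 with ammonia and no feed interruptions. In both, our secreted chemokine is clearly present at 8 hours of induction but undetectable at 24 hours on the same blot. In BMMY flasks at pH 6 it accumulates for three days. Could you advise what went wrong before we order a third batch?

The likeliest explanation is that the cultures ran short of nitrogen and released proteases. Product that was already present disappeared, so poor expression alone cannot explain it, although we still need to confirm the cause.

- Nitrogen can run out despite steady pH. Most of the ammonium reserve comes from neutralising the medium's phosphoric acid, so 0.2x salts start with about a fifth as much, and pH control does not guarantee its replacement. The remedy is to add ammonium from the start, because proteolysis can begin abruptly and destroy the product between samples.
- Phosphate, potassium or magnesium may have run out at high density, with similar consequences. We would then feed the missing salt or grow less biomass.
- The chemokine may be bound to cells or precipitate. Most chemokines are basic and stickier at low ionic strength, in which case a salt wash could recover it.
- Ordinary proteolysis may be masked in BMMY, where peptone provides competing substrate. Cooler induction and casamino acids often help.

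Before you order, we suggest these checks on any retained samples:

- Measure ammonium and phosphate at induction, 8 and 24 hours, followed by potassium and magnesium if both are adequate.
- Wash the 24 hour pellet with 1 M NaCl, then blot the desalted wash and a pellet extract.
- Incubate intact chemokine in the 8 and 24 hour supernatants, with and without protease inhibitors. Loss that inhibitors prevent confirms proteolysis.

If no samples remain, a 1 L run sampled every four hours would answer the same questions.

For the next run, we would add 5 g/L ammonium chloride before setting the pH with ammonia, induce at a lower density, around 150 to 200 g/L wet weight, and use 22 to 24 °C. We would check ammonium every few hours from the glycerol feed onward, topping up before it falls to 50 mM, and feed other salts as they are consumed. The supplement adds roughly 12 mS/cm at the start, so the harvest may need dilution or diafiltration to meet your limit. We would prove this at small scale before committing to 10 L, and lower the dose only if the chemokine stays intact with less.

Should losses persist, the fallbacks are 0.5 to 1% casamino acids, an early harvest, or stronger salts followed by diafiltration to meet your conductivity limit.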